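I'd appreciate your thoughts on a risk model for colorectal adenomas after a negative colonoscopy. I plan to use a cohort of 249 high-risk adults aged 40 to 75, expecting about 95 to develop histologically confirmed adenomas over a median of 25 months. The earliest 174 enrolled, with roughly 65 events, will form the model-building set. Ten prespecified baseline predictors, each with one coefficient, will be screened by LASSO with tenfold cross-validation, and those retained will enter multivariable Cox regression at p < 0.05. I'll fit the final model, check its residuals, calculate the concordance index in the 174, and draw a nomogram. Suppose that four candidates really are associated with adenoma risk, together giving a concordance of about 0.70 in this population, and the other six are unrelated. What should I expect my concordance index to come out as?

The main thing to weigh is that you will score the model on the people used to select and fit it, so some fitted noise will count as accuracy. To change the picture, that would need to add something like 0.05 to 0.10. You have about 65 events for ten prespecified coefficients, and a fairly strong real signal. Each of the six unrelated candidates has roughly a 5% chance of surviving the final threshold, so usually none or one will remain. I would roughly estimate the optimism at 0.02 to 0.03.

Selection could also drop a real predictor. If the four contribute similarly, each has roughly a 75 to 80% chance of being retained, so losing one is quite plausible. It would tend to be the one contributing least in your sample, however, so the apparent concordance would fall only slightly.

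Expect a concordance of about 0.71 to 0.72, with sampling variation of roughly 0.07 either way, which exceeds the likely inflation. Performance in new patients would probably be around 0.68 to 0.69. Bootstrapping the whole selection procedure will estimate that small correction, while the remaining 75 participants, with about 30 events, will give only a loose check.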